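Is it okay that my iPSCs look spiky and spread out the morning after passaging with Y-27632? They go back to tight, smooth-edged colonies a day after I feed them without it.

Yes, that's completely normal. Y-27632 inhibits ROCK, which relaxes the actomyosin tension that keeps colonies compact, so the cells flatten and send out spiky projections. Tightening up a day after withdrawal is just what healthy iPSCs do.

Carry on with the usual 10 µM for about 24 hours, and judge morphology a day or two after removing it. You'd only need to look closer if patches stayed flat and loose after several days without it, which can mean differentiation.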